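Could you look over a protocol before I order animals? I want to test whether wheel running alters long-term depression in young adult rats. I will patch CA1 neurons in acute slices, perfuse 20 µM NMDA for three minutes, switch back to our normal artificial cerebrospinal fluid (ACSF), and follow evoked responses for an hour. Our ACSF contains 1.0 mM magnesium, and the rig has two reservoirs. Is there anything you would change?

Add a third, primed line and follow the NMDA immediately with 100 µM APV for five minutes before returning to ACSF. With washout alone, some neurons may never repolarize, probably because residual NMDA keeps activating receptors, and discarding them could favor resistant cells. Time the antagonist to arrive as NMDA delivery ends, since earlier blockade can prevent depression. Use 1.3 mM magnesium and 1 mM ascorbate throughout, and give controls APV alone. These settings come from mice and their protective benefit is unquantified, so first check that your rat neurons repolarize and still show depression.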